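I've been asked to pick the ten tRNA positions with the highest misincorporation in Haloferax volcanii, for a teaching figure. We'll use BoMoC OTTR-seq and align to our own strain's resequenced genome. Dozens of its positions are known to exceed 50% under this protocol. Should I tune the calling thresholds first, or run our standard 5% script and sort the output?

Strain variants could mimic strong signals, but aligning to our own genome removes that worry.

I will be screening thousands of mostly ordinary positions with one rule, which is how modest errors become a crowd of false discoveries. In archaeal OTTR-seq, apparently unmodified G and C often top 5% and test significant. A full map would therefore need 10% for G/C and 5% for A/U.

To mislead me, though, those extra calls would have to reach my final selection. With dozens of sites above 50%, my tenth entry must be above 50% too. Moving a cutoff from 5% to 10% only trims the bottom of the list. I'll run the standard script, sort by rate and take the first ten.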